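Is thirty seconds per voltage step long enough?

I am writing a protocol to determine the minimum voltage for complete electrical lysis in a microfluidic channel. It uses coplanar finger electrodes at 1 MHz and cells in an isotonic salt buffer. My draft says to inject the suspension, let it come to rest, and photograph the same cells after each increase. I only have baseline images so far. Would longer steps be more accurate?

Longer steps mainly add heat. The change that matters is keeping the suspension moving. At rest, negative dielectrophoresis deposits cells on the finger centres, where the weak field spares them at voltages that would lyse cells swept over the edges.

Pump continuously and film the entrance and exit. After several transit times, lysis is complete if cells still arrive, none leave, and none collect inside. Step downward from your maximum until survivors appear, using short runs that stay well under 50 °C. Repeat at several speeds and quote each minimum with its speed.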